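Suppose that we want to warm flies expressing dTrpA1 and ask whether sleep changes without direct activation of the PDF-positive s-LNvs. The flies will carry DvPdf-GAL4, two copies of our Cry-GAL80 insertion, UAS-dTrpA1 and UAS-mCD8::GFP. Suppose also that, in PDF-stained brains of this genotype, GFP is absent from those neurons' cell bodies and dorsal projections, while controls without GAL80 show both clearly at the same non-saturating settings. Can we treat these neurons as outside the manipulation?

Yes, and the answer follows from how the signal arises.

A cell makes GFP when it contains GAL4 that GAL80 has not inhibited. Subtraction therefore depends on what the two transgenes do in that cell, which its CRY status does not guarantee. With DvPdf-GAL4 and one Cry-GAL80 copy, the fifth s-LNv and the CRY-positive LNd go dark, but the PDF-positive s-LNvs continue to express, although they are regarded as CRY-positive. Doubling the copy number cannot simply be presumed to fix that, so the deciding evidence is an image of the experimental genotype.

Here that evidence is part of the premise. The PDF stain locates the neurons independently of GFP. The control shows that the driver labels them and that the settings detect the label. Its absence from both cell bodies and projections therefore demonstrates repression in the very genotype to be tested, whatever causes the escape with a single copy.

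There is no need to add Pdf-GAL80. Treat these s-LNvs as subtracted, and run the warming experiment with the usual parental and temperature controls.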